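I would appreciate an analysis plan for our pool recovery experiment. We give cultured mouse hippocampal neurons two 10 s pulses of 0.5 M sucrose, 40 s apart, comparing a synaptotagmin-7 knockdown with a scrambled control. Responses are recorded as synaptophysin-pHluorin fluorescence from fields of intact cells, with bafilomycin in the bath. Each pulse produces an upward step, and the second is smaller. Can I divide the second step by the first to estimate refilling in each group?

Yes, use that ratio. Paired sucrose responses can mislead in whole-cell voltage clamp, where sucrose may raise the pipette's access resistance and shrink the second current. Your signal is fluorescence from intact cells, so there is no access resistance to change, and the ordinary analysis applies.

1. Align the frames and subtract the background. Choose boutons by one rule for both groups, and keep the same regions for both pulses. Do not require a visible second response, since that would select for good recovery.

2. Average several frames immediately before each pulse and several on the plateau after washout. Hypertonic solution briefly changes cell volume and can shift focus, so use frames in which the image has settled.

3. Estimate baseline drift from unstimulated coverslips imaged on the same schedule. Fluorescence creeps upward in bafilomycin, and bleaching pulls it down. Remove the net drift from your traces.

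4. Calculate each step as its plateau minus its own preceding baseline. Average across the boutons in a field, then divide the second step by the first. This avoids unstable ratios from individual dim boutons.

5. Confirm that the first pulse empties the pool by checking, on separate coverslips, that a somewhat longer application adds only the slow increase expected from ongoing resupply. Finish each run with ammonium chloride to reveal the total signal and verify that the camera had room to record both steps.

6. Compare knockdown and control with matched temperature, perfusion and timing. Use several independent cultures, and account for coverslip and culture in the statistics, because boutons in one field are not independent replicates.

Report the ratio as the fraction of the sucrose-releasable pool recovered at 40 s. State that bafilomycin leaves previously fused vesicles bright, so the second step counts refilling by vesicles that had not yet been released.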